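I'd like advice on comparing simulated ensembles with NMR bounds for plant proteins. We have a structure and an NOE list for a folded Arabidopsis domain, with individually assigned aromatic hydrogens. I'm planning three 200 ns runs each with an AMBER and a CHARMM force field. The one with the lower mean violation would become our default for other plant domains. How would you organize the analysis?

Check that the preference transfers before making it a default. In short GROMOS runs, variation among proteins and replicates exceeds that among force fields. Your longer runs and different families could behave likewise, so add four diverse domains in matched triplicates. Compare paired differences in NOEs, RMSD, hydrogen bonds, surface area and secondary structure.

Score each trajectory, then each triplicate's combined frames. One averaging choice, suited to short runs, is R = ⟨r^−3⟩^(−1/3) for proton distance r, and whichever you use must be the same throughout. Divide the summed excesses over the bounds by the total NOE count. If pooling lowers the score appreciably, use the pooled value to judge the ensemble and show both.

If the worst violations cluster on one ring and fit swapped hydrogens, misassignment is likely. Add an ambiguous, pseudoatom-corrected score for both force fields. If the preference stays, report both scores and continue. If it changes, verify the assignment, since wider bounds can also mask missing ring flips.

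Where domains disagree, try a larger set, modelling force field as fixed and protein and nested replicate as random. Where metrics disagree, report the trade-off. Where everything agrees, make that force field your default for now.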